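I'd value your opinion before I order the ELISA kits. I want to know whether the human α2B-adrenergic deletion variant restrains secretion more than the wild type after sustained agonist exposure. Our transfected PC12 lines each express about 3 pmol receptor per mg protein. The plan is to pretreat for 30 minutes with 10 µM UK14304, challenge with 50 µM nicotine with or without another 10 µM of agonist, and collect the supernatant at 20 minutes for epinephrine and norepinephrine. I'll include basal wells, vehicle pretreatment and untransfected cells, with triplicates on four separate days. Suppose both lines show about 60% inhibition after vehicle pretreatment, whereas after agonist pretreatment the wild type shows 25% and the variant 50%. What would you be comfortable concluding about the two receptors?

The two lines begin with equal inhibition, but after pretreatment the wild type retains about 40% of its effect and the variant about 80%. Partial agonism by UK14304 is unlikely to create that contrast. Both receptors receive the same high concentration at matched density and give the same initial response. A partial agonist also leaves less receptor reserve to conceal unequal coupling, so it mainly limits extrapolation to other agonists.

Carryover deserves attention because pretreatment agonist could suppress the nicotine-only comparator and mimic desensitization. To explain these figures without any desensitization, it would have to suppress that comparator by roughly 47% in the wild type but only 20% in the variant. Identical handling and similar initial responses make that unlikely. Brief, consistent washes before challenge, and comparison of the nicotine-only wells across pretreatments, will address it.

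The choice of kit matters more practically. PC12 cells mainly store dopamine, with variable norepinephrine and usually very little epinephrine. A weak signal would limit detection, although it would not readily generate this selective pattern. Testing one stimulated supernatant before the full order is worthwhile, with norepinephrine or dopamine as the main readout.

Given measurable release and no appreciable agonist effect in untransfected cells, the reasonable conclusion is that both receptors inhibit secretion similarly at first, but the variant desensitizes less and therefore restrains secretion more after 30 minutes of UK14304. It loses about 10 percentage points of inhibition, against 35 for the wild type. This fits impaired receptor kinase phosphorylation, although the experiment does not itself establish that mechanism.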